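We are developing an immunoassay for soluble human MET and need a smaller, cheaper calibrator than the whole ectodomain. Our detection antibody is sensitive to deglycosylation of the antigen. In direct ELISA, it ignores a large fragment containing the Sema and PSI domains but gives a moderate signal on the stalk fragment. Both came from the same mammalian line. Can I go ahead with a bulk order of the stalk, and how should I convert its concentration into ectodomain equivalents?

Hold the order. A conversion factor is hard to trust unless the calibrator presents the site that your antibody uses on intact MET, and you have not located that site yet.

First titrate Sema, PSI and the individual stalk domains beside your current proteins. Antibodies can fail on a large fragment and still give full signal on one of its domains, even with identical producer cells. There are too few examples to give you odds, which is why you test everything.

Your stalk signal could also come from glycans that contribute nothing to ectodomain binding. For each positive domain, make a separate mutant for every N-glycosylation site, without skipping complex-type sites. Calculate mutant curve area divided by wild-type curve area, and pursue the decreases. Introduce those changes into the whole ectodomain, both singly and as a set, and try deleting the region. Lost binding supports the location, whereas unchanged binding leaves either an irrelevant fragment contact or backup sites.

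Once a fragment is confirmed, check that it dilutes in parallel with ectodomain and samples in your final assay before deriving a factor. Until then, keep the ectodomain calibrator.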